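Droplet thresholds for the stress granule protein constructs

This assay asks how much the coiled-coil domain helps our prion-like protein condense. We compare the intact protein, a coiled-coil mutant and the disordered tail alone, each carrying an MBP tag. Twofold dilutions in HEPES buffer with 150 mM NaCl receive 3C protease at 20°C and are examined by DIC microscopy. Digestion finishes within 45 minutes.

It is customary to score wells once digestion ends, but this inflates the thresholds of slow constructs. The mutant and tail may stay clear for 10 to 12 hours before forming droplets, so early clear wells provide no lower bound or fold change.

1. Concentrate the weak constructs while tagged, aiming for a top well of at least 300 µM, because their thresholds may be high.
2. Seal each chamber upon adding 3C to prevent evaporation, and keep it at 20°C. Verify cutting on a spare aliquot.
3. **Score all three constructs together after at least 12 hours.** The slowest determines when comparison is fair.
4. Rescore at 24 hours, since the 12-hour guideline has limited evidence behind it. Keep waiting if more dilute wells have developed droplets, and exclude fibrils and irregular clumps.
5. Record the last clear and first droplet-containing concentrations with time, temperature and buffer, since all three affect the bracket. Mark it "apparent" unless you have established equilibrium.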